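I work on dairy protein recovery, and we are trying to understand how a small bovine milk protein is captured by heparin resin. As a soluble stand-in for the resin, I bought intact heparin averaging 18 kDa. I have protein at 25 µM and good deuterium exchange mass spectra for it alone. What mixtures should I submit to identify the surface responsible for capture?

Submit protein alone, protein with 0.09 mg/mL heparin, and protein with 0.225 mg/mL. The middle sample, with five proteins to each chain, is your starting condition, and the last has two. For other stocks, the dose in mg/mL is µM protein × kDa heparin ÷ (1000 × proteins per chain).

Resist the urge to saturate. Several proteins can crowd onto an intact chain and possibly clump, so even an equimolar mixture may shield the entire sequence and digest poorly.

First demonstrate binding by gel filtration in the exchange buffer, since salts compete with it. Then request a deuterated test of each mixture, including an exposure no longer than 30 seconds, when a local effect is likeliest to show. Review coverage, peak envelopes and uptake against the free protein.

Continue with the leanest mixture that reproducibly marks a limited area and retains your peptides. Widespread shielding calls for less heparin, and no response calls for slightly more. A positively charged area that strengthens with dose is your best candidate.

This approach has not worked uniformly across labs, so verify it on your milk protein.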